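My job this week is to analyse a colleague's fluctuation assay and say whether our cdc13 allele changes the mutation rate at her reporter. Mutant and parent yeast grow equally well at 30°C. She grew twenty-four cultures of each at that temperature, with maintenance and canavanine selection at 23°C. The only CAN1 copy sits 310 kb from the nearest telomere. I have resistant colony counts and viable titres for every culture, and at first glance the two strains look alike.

Is there any reason to expect more mutations than the healthy growth suggests? There would be near a chromosome end. In a partly uncapped strain, a minority of cells can expose hypermutable single-stranded DNA for over 70 kb, enough to raise rates about fourfold at 50 kb without slowing the culture. That effect fades by roughly 90 kb, though, and her reporter is 310 kb in. The exact reach may vary with allele and arm, but this is more than three times as far. I can expect the parental rate and do the ordinary analysis.

For each culture I will calculate the mutant frequency f and final cell number N, then solve μ = f/ln(Nμ). I will compare the two median rates with their 95% confidence intervals. Twenty-four cultures each is a reasonable number, and her temperatures were appropriate.

If the rates agree, I will report no detectable change at this locus and give the intervals. This question needs no new reporter strains or resection controls, so I can start on the spreadsheet.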